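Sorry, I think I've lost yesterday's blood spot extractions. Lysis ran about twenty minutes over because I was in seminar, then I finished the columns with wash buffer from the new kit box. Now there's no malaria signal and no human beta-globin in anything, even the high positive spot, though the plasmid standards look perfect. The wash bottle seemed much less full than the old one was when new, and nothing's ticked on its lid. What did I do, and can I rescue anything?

Most likely the new wash concentrate never had its ethanol added, so it washed the DNA off the columns. The low volume and unticked lid both fit, and the longer lysis is harmless.

1. Keep any wash flow-through, as the DNA may be there. Add binding buffer and ethanol in the kit's proportions and load a fresh column. The eluates and used columns probably hold very little.

2. Open a fresh wash bottle, add the stated ethanol and tick the lid. The used one needs proportionally less. Check any second wash buffer too.

3. Extract the high positive and a blank. If beta-globin returns in the positive, re-punch your samples, which is the dependable rescue.

Record yesterday's results as invalid, and mention the bottle to whoever shares the kit. It's a common slip.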